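An error in the fixed part of a calculation resurfaces in the adjustable part. Today's reading gave an example. Voltage-sensitive dyes are calibrated against voltages calculated from assumed ion permeabilities. Overstate those for sodium and chloride, and the calculated range shrinks, so the dye seems too sensitive. The curve stays smooth, because the slope has taken up the mistake.

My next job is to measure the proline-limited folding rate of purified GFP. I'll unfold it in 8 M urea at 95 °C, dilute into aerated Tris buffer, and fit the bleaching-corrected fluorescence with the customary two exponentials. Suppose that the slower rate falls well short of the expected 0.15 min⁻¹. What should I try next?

I would have taken the equation on trust, just as the dye's users take their permeabilities. Any contribution it lacks must then shift a free parameter. My slow rate corresponds to their slope: a late additional rise should drag it down, and I might spend weeks changing buffers to cure sluggish folding.

The analogy can't tell me whether such a rise exists, but GFP is known to be capable of one without any deliberate chromophore reduction. It typically makes up 10–20% of recovery at around 0.02 min⁻¹, probably because immature molecules refold and then mature.

So I'd record for four hours and add a third exponential with its rate free. Alongside, I'd unfold the same variant with 5 mM dithionite and measure reoxidation after dilution into dithionite-free buffer. If the rates agreed, I'd report that phase as maturation, leave it out of the folding fractions, and take the middle rate as proline-limited.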